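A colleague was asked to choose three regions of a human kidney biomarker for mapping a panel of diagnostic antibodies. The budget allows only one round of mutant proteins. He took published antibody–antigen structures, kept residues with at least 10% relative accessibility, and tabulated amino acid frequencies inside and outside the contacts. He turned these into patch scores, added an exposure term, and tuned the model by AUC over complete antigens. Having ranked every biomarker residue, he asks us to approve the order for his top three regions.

The order should wait until the table has been rebuilt with buried residues in its background. His model ranks whole proteins, and much of the useful signal in a patch score is whether the neighbourhood has the composition of surface or core. His cutoff largely removes that contrast. It can cost several hundredths of AUC, which his exposure term will not fully recover, and it may change the chosen regions.

He should count residues within 4 Å of antibody as epitope and everything else as background, then recompute log[p_epitope(a)/p_background(a)] with pseudocounts and redundancy weights. Next, he should sum these values on the antibody-free biological assembly, using weights of 1 − 0.8d/k for Cα distances d within k. The radius, probably around 22 Å, and the exposure weight both need retuning.

Both versions should run on the same homology-split folds, with AUC paired by family. Unless the filtered version wins, the rebuilt model should nominate the regions. If he later ranks only exposed positions for substitution, neither table is established as better, and he should compare them by surface-only AUC.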